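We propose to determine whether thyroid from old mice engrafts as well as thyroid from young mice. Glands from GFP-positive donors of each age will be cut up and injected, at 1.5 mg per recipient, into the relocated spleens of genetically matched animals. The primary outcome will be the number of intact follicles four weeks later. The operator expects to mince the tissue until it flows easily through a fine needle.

Piece size and needle gauge will be fixed in advance, replacing mincing by feel. Thyroid reduced to about 0.2 mm and injected finely is lost from the spleen within a month, whereas pieces of 0.5–0.7 mm injected through wider needles retain their follicles. Near-zero counts at both donor ages would conceal any age effect.

Laboratories differ on this finding, and it may reflect either fragment size or delivery. We will therefore include a check using young tissue, with equal masses cut to 0.2 or 0.7 mm and a 20G needle throughout. A subset will be sectioned on day one and the rest at week four. We will read immediate absence as pointing to delivery or retention, later loss confined to small pieces as pointing to size, and comparably high counts as support for either preparation.

A blinded observer will count follicles at 50–75 µm intervals and record necrosis, with the recipient as the unit of analysis. The age comparison itself will use 0.7 mm pieces through 20G in both arms.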